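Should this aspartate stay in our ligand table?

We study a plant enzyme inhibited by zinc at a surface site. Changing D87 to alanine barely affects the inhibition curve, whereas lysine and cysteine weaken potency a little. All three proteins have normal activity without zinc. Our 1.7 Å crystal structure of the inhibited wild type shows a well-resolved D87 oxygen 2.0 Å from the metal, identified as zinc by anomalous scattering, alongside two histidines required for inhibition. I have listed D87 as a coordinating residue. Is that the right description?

Keep D87 in the table, and cite the structure as your evidence. A well-resolved carboxylate oxygen 2.0 Å from an identified zinc ion is at a normal coordination distance. The two required histidines also connect that site to the inhibition you measure.

Your mutant pattern would be worrying if the contact existed only in a model. A predicted loop can put the wrong residue beside zinc, and small lysine or cysteine effects cannot make up for an uneventful alanine substitution. Lysine can exert its effect at a distance, while cysteine can introduce a contact. You would then need to try other candidates and obtain structural evidence.

You already have that evidence, and some sites do continue to bind zinc with one ligand removed. Write that D87 coordinates zinc in the crystallized state but that its side chain is dispensable for inhibition under your assay conditions. Report the other substitutions simply as changes in potency. Agreement between structures and mutants varies across labs, so make the usual check of the local density and include it in your figure.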